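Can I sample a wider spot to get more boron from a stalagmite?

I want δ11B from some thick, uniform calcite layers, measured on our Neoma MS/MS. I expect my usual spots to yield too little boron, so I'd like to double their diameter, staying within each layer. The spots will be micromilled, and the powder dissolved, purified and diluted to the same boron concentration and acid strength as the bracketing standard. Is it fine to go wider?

Yes. Spot size matters on the Neoma MS/MS when a nanosecond laser sends carbonate straight to the plasma. In that case, making the sample beam wider than the bracketing glass beam raises δ11B, and you should match the two.

Your boron will arrive as a purified solution at the standard's concentration. The width of the milled hole therefore changes neither the aerosol nor the load on the plasma, and simply gives you more material. Mill the wider spots and bracket as usual, with your normal procedural blank and carbonate reference material.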